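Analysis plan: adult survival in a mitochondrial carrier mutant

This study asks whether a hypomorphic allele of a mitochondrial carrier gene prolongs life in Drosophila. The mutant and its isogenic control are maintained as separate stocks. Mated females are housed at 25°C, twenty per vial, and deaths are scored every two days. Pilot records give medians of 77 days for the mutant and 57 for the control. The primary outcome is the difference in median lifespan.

Only cohorts verified as negative for Nora virus will enter the primary analysis. This frequent, inapparent infection can shorten control survival enough to mimic a 30–60% extension despite matched backgrounds. We will therefore not accept a control median of 45–60 days as evidence of health.

All stocks will undergo RT-qPCR at three weeks of age or older, with positive and host reference controls. Any detection will trigger treatment of embryos from every line with 3% bleach for three minutes, followed by two one-minute distilled water rinses. Cultured commensals will replace lost bacteria, and feces or used food from untested flies will be prohibited. After at least two generations, descendants will be rescreened. Because infection can return, cleaned lines will be handled separately and every cohort sampled again in old age.

Medians from at least three independent cohorts, including a second wild type, will be compared by ANOVA with multiple-comparison correction. Since the viral cost is poorly established, we will report survival before and after cleaning. Control recovery will implicate an unspecified removable agent, while a persistent gap will prompt genetic rescue.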